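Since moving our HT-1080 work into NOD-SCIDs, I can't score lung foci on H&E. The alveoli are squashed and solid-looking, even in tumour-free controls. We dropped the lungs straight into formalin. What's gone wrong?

The lungs almost certainly collapsed because they were fixed without inflation. They deflate when the chest opens, and immersion preserves them that way. The same appearance in tumour-free controls fits a preparation problem.

Next time, use anaesthetic overdose if your protocol allows, since cervical dislocation damages the trachea and CO2 can cause lung haemorrhage. Open the chest without nicking the lungs, tie a 20 to 22G cannula into the trachea, and instil 10% neutral buffered formalin from 20 to 25 cm above the chest. Alternatively, slowly syringe in about 1 ml, stopping when the lobe edges expand. Tie off, remove the lungs and fix for 24 hours in at least ten volumes, submerged under gauze. Embed the lobes flat and cut levels 100 to 200 µm apart.

Try one control first. If it stays solid despite good inflation, look for inflammation or foamy alveolar material and ask your vet about Pneumocystis testing. Sheets of lymphoid cells with a large thymus suggest lymphoma, which is common in older NOD-SCIDs.

Your existing lungs won't reinflate, but you can probably still score them by staining for human mitochondria or human Ku80. Choose a rabbit antibody where possible, with a primary tumour and tumour-free lung as controls. Analyse them separately from inflated lungs, because collapse changes foci per unit area.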